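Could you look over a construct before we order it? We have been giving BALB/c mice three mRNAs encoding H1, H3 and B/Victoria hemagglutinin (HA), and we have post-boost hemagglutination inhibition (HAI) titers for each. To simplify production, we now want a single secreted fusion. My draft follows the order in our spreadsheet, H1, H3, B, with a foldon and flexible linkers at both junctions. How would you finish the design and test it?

HAI titers from a fusion depend partly on where each HA sits in the chain. B HA can lose much of its immunogenicity behind another domain, whereas influenza A HAs remain immunogenic downstream. Foldons and long linkers do not reliably prevent that loss, so your draft puts the B response at risk.

Redraw it as signal peptide, B, H3, H1, using whole ectodomains. Keep both foldons, flank each with glycine-rich linkers, and default to a long linker after each one. Order matters more than linker length. Any antigen you add later belongs after H1.

Confirm that cells secrete the full-length protein, then immunize with your three-mRNA mixture as a concurrent control. For every strain, subtract the control's mean log2 HAI titer from the fusion's to get d. Report 2^d, the geometric mean titer ratio, with its confidence interval. This check matters because the rule rests on limited mouse evidence, and your B strain may behave differently. If an antigen loses potency in the fusion, supply it on a second, co-formulated mRNA.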